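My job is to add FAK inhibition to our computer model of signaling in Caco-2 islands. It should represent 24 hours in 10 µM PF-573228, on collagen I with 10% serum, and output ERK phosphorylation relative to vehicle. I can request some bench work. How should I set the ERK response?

I'm about to turn an arrow on a diagram into a number, and could easily fix its sign without noticing. An arrow describes one connection, whereas a cell's response sums many, so removing a positive input can yield a net increase. If I let ERK range only from fully suppressed to fully buffered, the model could never exceed baseline, and would treat a real rise as error.

For these cells, that range is too narrow. The drug can send phospho-ERK above vehicle in an hour and toward twofold at a day, with FAK phosphorylation and migration both reduced. Results in other systems disagree, so I need our own measurements.

I'll request phospho/total ratios for FAK-pY397 and ERK at 1 and 24 hours, with time-matched vehicle, and leave the fitted direction free. Before encoding any overshoot as feedback, which remains untested, I'll ask for a dose series and a FAK knockdown.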